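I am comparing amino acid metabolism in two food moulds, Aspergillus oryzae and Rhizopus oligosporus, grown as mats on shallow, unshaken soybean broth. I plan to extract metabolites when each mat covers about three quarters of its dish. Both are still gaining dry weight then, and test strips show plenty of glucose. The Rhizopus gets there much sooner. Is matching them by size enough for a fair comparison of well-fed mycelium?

Matching by size and checking weight and glucose is common practice, but none of these shows that nitrogen remains. Mats can keep gaining mass after the free amino acids are gone, even with sugar left over. In some filamentous microbes, half the amino acids disappear by 20% coverage. Your moulds may respond differently to running out, so a late harvest could create or hide a difference.

Match them by the amino acids left in the broth. Fix the broth batch and depth, save some uninoculated, and pilot each mould from about 10% to 80% coverage. Filter the spent broth, precipitate protein, and measure free amino acids and ammonium on an amino acid analyzer. Divide each concentration by its uninoculated value.

Schedule harvests for when at least about half the amino acids remain, pooling small mats if necessary. Assay every experimental dish too, and confirm that residual concentrations are similar between species. The 20% guide comes from oomycetes in rye broth, so trust your own pilot and follow whichever nutrient runs out first.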